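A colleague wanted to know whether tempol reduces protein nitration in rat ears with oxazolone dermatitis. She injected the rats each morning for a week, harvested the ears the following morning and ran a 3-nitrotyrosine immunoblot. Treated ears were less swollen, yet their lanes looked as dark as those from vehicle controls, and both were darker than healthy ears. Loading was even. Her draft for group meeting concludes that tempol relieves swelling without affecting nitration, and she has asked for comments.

The blot supports only the statement that no reduction was detectable a day after dosing. Tempol is short-acting. In mouse skin inflamed with imiquimod, it lowers 3-nitrotyrosine within 30 minutes, yet the signal is back at diseased levels a day later despite improved pathology. Her harvest could have missed a similar dip entirely.

She should repeat the experiment with ears taken about 30 minutes after the final injection. The mouse evidence is thin and may not transfer to rats, so her pilot should also include an intermediate time, perhaps four hours, and a collection just before the next dose would be due. Each time needs vehicle controls matched for time since oxazolone challenge. She should record swelling before injecting, stagger the animals to keep intervals equal and freeze each ear at once.

After confirming the disease signal again, she can compare normalized whole-lane intensities within each time. An early drop that disappears by the next morning would show transient suppression. Until then, she should withdraw the claim that nitration is unaffected.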